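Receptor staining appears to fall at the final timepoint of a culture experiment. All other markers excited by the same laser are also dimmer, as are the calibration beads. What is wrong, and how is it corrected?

The fault is in the cytometer, on that laser's path. Beads are unaffected by the culture, so their dimming means the apparent receptor loss cannot be taken as biological.

The likely causes are these:

1. The laser delay is wrong, often because a bubble, partial clog or sheath pressure change has altered the flow. Suspect this if the affected laser is not the timing reference, especially if its signal wanders against time. Check the sheath tank seal, purge the filter, clean and prime the flow cell, then rerun QC to reset the delay.
2. The laser is misaligned. Bead peaks remain dim and broad despite stable flow and correct timing. On most analysers, realignment needs an engineer.
3. Laser output has fallen. Peaks are dimmer but often still fairly tight, and the power reading may be low. Allow a full warm-up, typically 30 minutes, and arrange service if it persists.

The quickest check is to run fresh beads from the same lot and compare medians, CVs, delay and laser power with earlier QC records, confirming that detector settings are unchanged. Simply raising the voltages hides the fault without restoring resolution.

Once the beads are back on target, reacquire the final samples with fresh compensation controls. If repair must wait, fix the stained cells, wash them and keep them dark at 4 °C, ideally for no more than a day or two.

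If no cells remain, a modest, stable loss can be approximately corrected. Multiply each affected channel's uncompensated values by the baseline bead median divided by that day's bead median, then apply compensation appropriate to the baseline scale and report the adjustment. If the signal was unstable or positives merged into background, repeat the timepoint with a baseline control. Only a fall that persists after correction suggests real downregulation.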